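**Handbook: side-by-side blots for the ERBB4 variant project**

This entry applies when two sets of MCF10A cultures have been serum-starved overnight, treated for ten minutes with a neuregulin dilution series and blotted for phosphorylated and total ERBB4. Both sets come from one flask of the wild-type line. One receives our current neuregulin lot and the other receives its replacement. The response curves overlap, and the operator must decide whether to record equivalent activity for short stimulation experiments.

A hasty sign-off based only on the highest dose could pass a weak lot, because saturation hides differences in potency. Use the whole curve.

1. Identify what is being compared. A match after ten minutes is inconclusive when classifying receptor variants, whose activation may emerge only after about eight days without EGF. Here the receptor is identical in both sets and the immediate response is the property of interest, so the routine assay is appropriate.
2. Check that the current lot raises phosphorylation clearly above untreated cells. This confirms that the cultures were responsive.
3. Divide phospho-ERBB4 by total ERBB4 using unsaturated exposures, so that differences in receptor amount do not distort the comparison.
4. Compare the lots along the rising part of the curve, where a loss of potency is easiest to see.
5. Accept the replacement if the curves agree within normal replicate variation. Extended deprivation would add nothing to this decision.
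6. Record both lot numbers and the doses tested, so that later changes can be traced.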